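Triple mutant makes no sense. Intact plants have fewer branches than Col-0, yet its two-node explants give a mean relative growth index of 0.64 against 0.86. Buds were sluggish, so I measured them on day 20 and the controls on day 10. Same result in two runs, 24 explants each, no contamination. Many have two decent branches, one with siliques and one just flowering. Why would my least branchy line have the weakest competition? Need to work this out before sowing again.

My best bet is that catch-up growth is hiding strong competition. A dominant branch can stop elongating and release the suppressed bud, pulling the index towards 0.5. One branch in silique and one just flowering suggests that there was a clear early winner. Col-0 might look the same by day 20, and both runs shared the mismatch in scoring day.

Before sowing, check any earlier photographs and remeasure any surviving controls at day 20. Final lengths alone cannot settle it, so next run, measure both genotypes daily through day 20. Plot top against bottom bud length for each explant, joining successive days. A diagonal path means simultaneous growth, while one that follows an axis and then turns towards the diagonal suggests inhibition followed by release. Count each pattern, and check whether the second bud started only as the first slowed.

Also compare the index on the same days and at matched summed branch length, while the leader is still elongating. Aligning the curves to when the first bud passes 5 mm will allow for the sluggish start, though not for a leader that stops early. One-node explants alongside will show whether either happens without a competitor.

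If the buds really grow together, check that starting bud sizes were comparable, since evenly matched buds tend to share growth. After that, weaker competition could be real: slow bud activation can reduce branching without strengthening competition between active buds. Intact counts also largely reflect rosette buds, whereas explants test cauline ones, so count those branch types separately, per available node, on spare plants.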